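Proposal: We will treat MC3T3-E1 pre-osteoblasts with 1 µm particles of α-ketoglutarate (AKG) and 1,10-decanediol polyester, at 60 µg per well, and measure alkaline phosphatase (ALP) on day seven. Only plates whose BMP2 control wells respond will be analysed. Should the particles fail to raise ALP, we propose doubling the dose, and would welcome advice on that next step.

Review: Cells that have lost the ability to differentiate would be the usual suspect, but the BMP2 requirement excludes them. My concern is that the active molecule is built into a chain with a second ingredient. Such a material cannot release one without the other, so any harm from the partner grows with the dose. Here each AKG comes with one decanediol, in particles that these cells readily engulf. Doubling the dose could push ALP lower still, and persuade you that AKG is useless.

The diol can reverse this polymer's effect. Decanediol particles suppress ALP and amplify inflammation in stimulated macrophages, probably in part through diol toxicity, whereas 1,8-octanediol particles promote differentiation with little macrophage effect. Make the better-tolerated diol your next step, or preferably your first. Stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours without catalyst. Titrate 1 µm particles around 60 µg per well in 24-well plates, and require ALP and mineralization to exceed untreated, diol-only and size-matched PLGA controls.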